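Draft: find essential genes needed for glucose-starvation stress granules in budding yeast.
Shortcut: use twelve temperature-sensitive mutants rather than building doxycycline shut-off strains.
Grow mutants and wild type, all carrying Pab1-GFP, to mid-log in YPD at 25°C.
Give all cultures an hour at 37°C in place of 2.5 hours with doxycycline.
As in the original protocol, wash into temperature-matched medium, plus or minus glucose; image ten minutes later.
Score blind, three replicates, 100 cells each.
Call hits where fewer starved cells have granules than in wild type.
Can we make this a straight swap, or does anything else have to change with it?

A yeast cell moved from 25°C to 37°C notices the change whether or not it carries a mutation. Within minutes it begins making Hsp70, Hsp104 and other chaperones, and accumulating trehalose. Translation dips and then largely recovers. After an hour, the temperature-sensitive protein may be inactive, but the cell has also adapted to stress in a way that doxycycline would not have caused.

Would the warmth itself create granules? Conspicuous Pab1 heat granules generally need higher temperatures, and the samples with glucose would reveal any that formed. Those samples also cover granules caused by washing, while temperature-matched medium avoids a cold shock or a return to permissive conditions.

Now the glucose disappears. Ribosomes run off their messages, and Pab1 has just ten minutes to gather into visible foci. In the original protocol, this happens in a cell meeting its first substantial stress. Here it happens in one stocked with the very chaperones that disperse Pab1 condensates. Granules could therefore be fewer, fainter or later, even in wild type.

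Doesn't heating the wild type equally take care of that? It makes the comparison fair, but cannot ensure there is a response to compare. Hits are defined by a decrease, so if few wild-type cells form granules, a mutant that truly cannot make them will look much the same. Blind scoring and three replicates of 100 cells would not recover that lost range. I cannot tell how strong any suppression would be, but finding out takes one strain and about a day.

Make the swap conditional on a wild-type pilot, comparing cells kept at 25°C with cells given the hour at 37°C, each washed with or without glucose and imaged at ten minutes. If the warmed cells still show a strong starvation response over a low background, screen the twelve mutants as drafted. If that response largely disappears while the 25°C cells respond normally, drop the shortcut and build the doxycycline shut-off strains.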